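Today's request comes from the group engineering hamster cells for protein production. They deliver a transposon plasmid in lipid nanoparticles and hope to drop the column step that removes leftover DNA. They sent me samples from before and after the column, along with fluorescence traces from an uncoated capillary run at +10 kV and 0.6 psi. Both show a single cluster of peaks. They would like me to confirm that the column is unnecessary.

A quick yes could scrap a useful purification step on the strength of an assay that cannot distinguish what it removes. At this polarity, leftover plasmid sits beneath the stained particles, although leftover mRNA would stand apart. I would expect one cluster whether the column works or not.

My first job is therefore to pull the DNA clear. I'll replace the hydroxide rinse with a dynamic neutral coating to suppress electroosmotic flow, then apply −10 kV while driving forward at 0.6 psi. That should put plasmid well in front of the particles in both samples.

To compare them, I need concentrations, as packaged DNA gives too little signal for area ratios to be fair. Intact aliquots will give free DNA, and aliquots opened with propanol until release plateaus will give the total. With matrix-matched curves and dilutions accounted for, I'll calculate 100 × free / total.

This separation has had little validation. Before calling either sample clean, I'll add decreasing amounts of their plasmid to locate its peak and learn how little I can detect.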